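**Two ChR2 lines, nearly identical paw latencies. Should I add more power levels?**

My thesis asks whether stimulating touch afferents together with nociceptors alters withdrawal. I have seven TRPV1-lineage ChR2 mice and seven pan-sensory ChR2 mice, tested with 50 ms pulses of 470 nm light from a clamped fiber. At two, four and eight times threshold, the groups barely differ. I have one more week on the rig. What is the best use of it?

Spend it changing how quickly the light rises. Square pulses synchronize afferents at any of those powers, whereas gradual light can pull similar-looking lines far apart.

Interleave your pulses with 15 s linear ramps, at least seven per mouse, stopping at withdrawal. Use one slope throughout, piloted so that the faster line lifts at around 1–2 s. Compare each mouse's median latency and SD/mean across lines, because erratic timing within an animal may be the clearest difference. Keep nonresponses as censored observations. Few lines have been examined this way, so yours may not separate.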